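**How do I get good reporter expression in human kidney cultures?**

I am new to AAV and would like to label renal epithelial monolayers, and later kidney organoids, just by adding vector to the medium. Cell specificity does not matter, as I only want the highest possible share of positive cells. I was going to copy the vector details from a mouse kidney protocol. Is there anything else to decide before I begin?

**Best answer:** Choose the serotype first, and make AAV6 your starting point. Mouse protocols often use AAV9, which may label hardly anything in these cultures. With AAV6, expect most monolayer cells to turn positive and organoids to fluoresce broadly, though organoid coverage is not well quantified. Verify it by testing AAV6 alongside AAV2 and your intended vector, all with identical cassettes, at 1 × 10^5 genomes per cell. Count positives at 72 hours against a no-vector control. Otherwise, you could mistake an unsuitable capsid for slow expression or poor tissue access.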